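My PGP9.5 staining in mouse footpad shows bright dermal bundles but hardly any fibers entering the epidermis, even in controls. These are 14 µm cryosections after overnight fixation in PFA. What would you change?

I would cut thicker sections first, then shorten the fixation. Epidermal fibers wander out of a 14 µm section, and overnight PFA can weaken their staining while bundles stay bright.

- Fix for 2 to 4 hours at 4 °C in Zamboni's or 4% PFA, then cryoprotect overnight in 30% sucrose.
- Cut at 40 to 50 µm, perpendicular to the surface.
- Stain free floating with 0.3% Triton, leaving the primary on for 24 to 48 hours at 4 °C.
- Collect confocal stacks, exposing for the fine fibers even if the bundles saturate.

For existing blocks, try thick sections with and without citrate retrieval (pH 6, 80 °C, 30 minutes). Sample the flat plantar skin behind the pads too, where the thinner epidermis makes crossings easier to count.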